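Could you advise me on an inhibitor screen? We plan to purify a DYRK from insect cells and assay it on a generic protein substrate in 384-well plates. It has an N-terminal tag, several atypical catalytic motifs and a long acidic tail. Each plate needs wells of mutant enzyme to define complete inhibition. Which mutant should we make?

You will be letting a handicapped enzyme define the bottom of your scale. Handicaps are often partial, and whatever survives gets counted as nothing. Sediment microbiologists meet this when they block ammonia-oxidizing bacteria with octyne and credit the remaining activity to archaea. The bacteria can keep working, so the archaea get too much credit.

In your plates, surviving kinase activity would be subtracted as background. With a half-active reference, a compound that merely halves the rate would score as a complete inhibitor.

That is a real possibility. In a divergent DYRK, the customary β3 lysine-to-alanine mutant can keep about half of wild-type activity, although how often is unknown. Behaviour in cells won't guide you, since that mutant can be strongly dominant negative while some far less active ones have no dominant effect.

Make a panel: the lysine mutant, an activation-loop tyrosine-to-phenylalanine mutant, changes at any atypical loop residues, and a catalytic-aspartate mutant. Assay equal amounts under linear conditions, beside wild type and a mock purification. Put a well-behaved mutant that reads close to the mock in your reference wells.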